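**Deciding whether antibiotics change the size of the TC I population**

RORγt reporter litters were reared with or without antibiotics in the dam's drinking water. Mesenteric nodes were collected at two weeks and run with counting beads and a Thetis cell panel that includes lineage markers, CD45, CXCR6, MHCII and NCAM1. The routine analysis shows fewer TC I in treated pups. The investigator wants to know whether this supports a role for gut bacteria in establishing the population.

**Risk:** A quick reading could report lost cells when the cells have merely turned down RORγt. Routine Thetis gating requires reporter signal, yet TC I are so dim that around half normally fall below threshold in these nodes. Treatment could shift that proportion, so doubling the counts is no correction. Fate mapping also leaves most of the overlooked cells unlabelled.

**Remedy:** Reanalyse both groups with every RORγt gate deleted. Within live CD45+ singlets, take lineage-negative, CXCR6−, MHCII-high events and count the complete NCAM1+ population, bounded by a fluorescence-minus-one control. Divide this count by the fraction of beads recovered and by the fraction of sample stained. Next, split it by reporter status, using a non-reporter animal for the threshold.

**Interpretation:** A lower total supports a smaller TC I population. A steady total with a smaller reporter-positive share points to altered RORγt expression. Both can happen together, so present the total and both shares for every pup.

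**Caution:** This gate has not been established for inflamed nodes. If treatment causes inflammation, validate the reporter-negative cells by AIRE expression or, preferably, sequencing.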